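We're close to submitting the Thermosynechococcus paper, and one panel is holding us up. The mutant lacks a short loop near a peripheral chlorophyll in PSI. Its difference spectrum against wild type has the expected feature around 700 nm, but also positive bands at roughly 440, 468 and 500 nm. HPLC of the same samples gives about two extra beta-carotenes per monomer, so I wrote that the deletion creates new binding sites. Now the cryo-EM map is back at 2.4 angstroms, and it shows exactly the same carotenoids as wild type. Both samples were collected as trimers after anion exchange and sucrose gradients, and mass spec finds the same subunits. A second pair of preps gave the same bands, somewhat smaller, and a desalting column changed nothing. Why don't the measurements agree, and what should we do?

Most likely the extra carotene is in your sample but has no defined site on PSI. HPLC counts everything that copurifies, whereas the map shows only ordered pigment. I'd withdraw the claim of new sites.

1. Loose carotene, probably in the detergent and lipid belt, is my best bet. It can survive anion exchange, gradients and desalting in unequal amounts, and fits the variation between preps. Dilute both samples twofold with sucrose-free buffer and run them in parallel on fresh 10 to 30% sucrose gradients with 0.05% dodecyl maltoside, at 240,000 g for 12 hours. Harsher detergent could strip integral pigments. Repeat the spectra and HPLC on the trimers, and overlay the differences from before and after, scaled by area over 550 to 750 nm and chlorophyll count. A vanishing excess with an unchanged 700 nm feature would settle it. One gradient may not suffice, so if it only shrinks, repeat, or wash on anion exchange with 10 to 20 column volumes at the same detergent concentration. If the 700 nm feature changes, suspect damage or free chlorophyll.
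2. Carotene-rich particles or aggregates could be comigrating. Check the carotene to chlorophyll ratio across the gradient or a size-exclusion peak. If it varies, pool more narrowly.
3. Normalization could contribute if the mutant has lost chlorophyll, although explaining two carotenes would take a loss of roughly eight chlorophylls. Check the map and quantify per P700.

If the excess persists, compare 77 K fluorescence excitation spectra with absorption. Extra absorption without extra PSI emission indicates uncoupled carotene, while energy transfer would justify looking for partly occupied sites.

Ideally, remake the panel with the repurified samples and report both stages. Otherwise, report a variable carotene excess with no additional ordered sites, and base your conclusion on the 700 nm feature.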